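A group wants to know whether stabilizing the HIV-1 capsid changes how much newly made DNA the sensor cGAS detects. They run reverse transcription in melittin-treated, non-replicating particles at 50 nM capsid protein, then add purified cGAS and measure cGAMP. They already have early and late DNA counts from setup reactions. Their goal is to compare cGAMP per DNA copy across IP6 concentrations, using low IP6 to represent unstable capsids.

Most people would first pick the lowest melittin dose that gives plentiful DNA, to spare cGAS. Consider, however, how the comparison arises.

Suppose a fraction f of active cores stays protected by membrane regardless of IP6. If exposed cores survive with probability s, overall survival is f + (1 − f)s. Changing IP6 then changes survival by only (1 − f)Δs. With large f, DNA is abundant, but cGAS encounters similarly stable cores in every condition.

Membrane protection is a hypothesis, though limited evidence indicates that late DNA can form without IP6 below about 2.5 µg/mL melittin at this input.

Therefore, establish IP6 dependence before measuring sensing. Pair zero and 40 µM IP6 at 1, 2.5, 5, 10 and 20 µg/mL melittin, with no-melittin and no-dNTP controls. Compute supplemented over unsupplemented late copies, treating background-level denominators as giving lower bounds. Work where this ratio is high and flat and supplemented yield holds, trying 10 µg/mL first.

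Then test that dose on cGAS with naked DNA, since melittin above about 25 µg/mL can inhibit this stage.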